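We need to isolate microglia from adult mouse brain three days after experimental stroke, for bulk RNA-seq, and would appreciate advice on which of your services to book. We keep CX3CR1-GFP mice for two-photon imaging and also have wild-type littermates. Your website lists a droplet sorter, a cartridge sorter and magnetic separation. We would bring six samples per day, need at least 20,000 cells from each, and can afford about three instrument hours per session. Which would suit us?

Book the droplet sorter and use your wild-type littermates with antibody staining. By day three, infiltrating monocytes and macrophages are captured by both CX3CR1-GFP and CD11b beads, and the GFP knock-in also removes one Cx3cr1 copy.

1. Perfuse, Dounce on ice to limit activation, and remove myelin with 30% Percoll.
2. Fc-block, then gate live CD11b-positive, CD45-intermediate singlets negative for Ly6C and Ly6G. Excluding CD44-high cells helps, since activated microglia raise CD45 and lose P2RY12 and TMEM119.
3. Sort into lysis buffer with a 100 µm nozzle. One hemisphere should supply 20,000 cells in 15 to 20 minutes, so six samples plus setup should fit.

The cartridge sorter is gentler but generally slower, so it's mainly useful for culture or containment. Please book a pilot with one stroke animal first to set gates and confirm yield.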